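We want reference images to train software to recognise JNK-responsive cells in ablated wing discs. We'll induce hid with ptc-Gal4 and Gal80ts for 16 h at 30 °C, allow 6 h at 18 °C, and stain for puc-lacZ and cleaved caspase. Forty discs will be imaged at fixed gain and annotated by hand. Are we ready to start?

Your annotations depend on a stain persisting through a harmful treatment. Where damage removes a marker, selecting by it leaves out the hardest-hit material. Axon imaging has a similar trap: a stabilising drug clears the scaffold protein spectrin from some stretches, for unknown reasons, so judging only stained stretches exaggerates its benefit.

Your omissions would be late apoptotic cells, which lose puc-lacZ, probably because they are dying. The software would learn that only survivors respond.

That pattern comes from the 16 h schedule. Use 6 h at 30 °C and then 6 h at 18 °C, which makes the reporter visible in dying cells too. Don't skip recovery, or you'll see caspase with hardly any reporter induction. Inspect a few discs for doubly labelled cells before collecting all forty.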